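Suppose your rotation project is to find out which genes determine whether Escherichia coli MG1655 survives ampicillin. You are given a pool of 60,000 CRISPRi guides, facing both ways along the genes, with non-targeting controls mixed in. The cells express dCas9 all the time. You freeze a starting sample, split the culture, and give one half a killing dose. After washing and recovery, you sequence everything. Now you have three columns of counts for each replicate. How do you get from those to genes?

Start by asking who was still in the flask when the drug went in. A guide that pairs with the coding strand represses hard. If its target is a ribosomal gene, that lineage was gone long ago. Keep only your strong guides, as most people would, and you cannot learn anything about that gene.

Now put the guide on the template strand. Expression dips a little. Most genes wouldn't notice, but a cell is very sensitive to its supply of ribosomes. You have a living partial loss-of-function mutant, and that is the idea I want you to remember.

So first, tag each guide by strand, and never average across the tags. Your null is the non-targeting set. Don't pad it with template-strand guides, because some of those are hits.

Second, turn counts into frequencies and take two ratios. Baseline fitness is log2(untreated/initial), and drug response is log2(treated/untreated).

Third, find the count below which your replicates stop agreeing. If a gene has two or more strong guides above it in the untreated sample, use them. If an essential gene has lost its strong guides, use its weak ones and say so. If those are flat, you simply don't know.

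Fourth, average each gene's guides, subtract the null mean, and divide by the null standard deviation. That's your Z. Run a Mann-Whitney test against the null guides too, and correct for multiple testing.

Fifth, plot the weak guides by functional class, or thousands of inactive ones will bury the signal. Expect the ribosomal group to move toward survival, probably because slower cells are harder to kill. Don't expect that of every essential gene, since cell wall and replication knockdowns often sensitize.

Finally, check it, because the direct evidence comes from one other species. A modest baseline cost suggests real knockdown, but slow growers also look enriched when the untreated pool gets extra doublings. Build inducible knockdowns, ideally of genes at the ends of operons, tune them to 50–90% of control fitness without drug, and count the colonies that survive.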